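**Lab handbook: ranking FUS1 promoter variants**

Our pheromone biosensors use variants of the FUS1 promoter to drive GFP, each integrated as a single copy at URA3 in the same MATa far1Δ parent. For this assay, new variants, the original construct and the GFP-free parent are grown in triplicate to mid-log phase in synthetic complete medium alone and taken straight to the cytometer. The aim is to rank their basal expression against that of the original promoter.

Per-cell fluorescence depends on general protein accumulation as well as promoter activity. Pheromone treatment can raise it three- to fourfold in sensitized strains regardless of promoter, which calls for side scatter normalization and constitutive controls. These cultures share one background and receive no pheromone, so compare them directly.

1. Use identical settings and gates, so that readings are comparable.
2. Subtract the parent's median fluorescence, because autofluorescence distorts weak signals.
3. Divide each variant's value by the original construct's, which gives relative basal expression.
4. Report the replicate spread, because close ranks may reflect noise.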